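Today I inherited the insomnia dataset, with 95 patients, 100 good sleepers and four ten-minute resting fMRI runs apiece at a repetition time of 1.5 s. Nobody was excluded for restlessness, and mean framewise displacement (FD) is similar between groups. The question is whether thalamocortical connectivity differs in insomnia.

First I need covariates that describe the whole FD trace. Someone who jerks occasionally and someone who jitters constantly can share a mean while their connectivity is affected differently.

For each run I'll take the mean, median, standard deviation, skewness, log maximum, and gamma shape and log scale. A maximal overlap wavelet transform gives me the variance fraction at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz. MATLAB's wfbmesti adds three Hurst estimates of persistence. I'll average these twelve over runs, standardize across participants, and keep five principal components to start.

Five may not suit our denoising, so I'll regress them out of connectivity and see whether the features predict what remains, using partial least squares with permutations. I'll add components until that prediction fails.

I also need to compare the groups on components and features, check loadings across split halves, and report the insomnia effect under both mean FD and component adjustment. A surviving effect could still involve breathing or global signal.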